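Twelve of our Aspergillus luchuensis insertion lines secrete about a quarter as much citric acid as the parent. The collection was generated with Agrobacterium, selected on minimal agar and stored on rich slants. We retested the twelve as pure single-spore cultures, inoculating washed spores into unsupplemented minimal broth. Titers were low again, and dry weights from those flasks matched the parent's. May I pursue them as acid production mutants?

Yes, you may. Nutrient-requiring mutants can slip through minimal selection, possibly fed by surrounding cells, and they mislead a screen when poor growth lowers output. Your purified lines reached normal dry weight without supplements in the very flasks you assayed, so that explanation does not apply.

Rank them by citric acid per gram of biomass, determine insertion copy number, and identify the flanking DNA. Start with single-insertion lines, and establish each gene's role through complementation or an independent deletion, using the same broth for the confirming assay.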